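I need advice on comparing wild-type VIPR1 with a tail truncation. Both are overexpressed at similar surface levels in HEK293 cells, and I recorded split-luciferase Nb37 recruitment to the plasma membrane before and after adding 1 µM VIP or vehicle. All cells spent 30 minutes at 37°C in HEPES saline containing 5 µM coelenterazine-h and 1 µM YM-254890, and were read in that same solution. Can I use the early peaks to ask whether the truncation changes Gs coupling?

You can, and the usual peak comparison will do. Early Nb37 peaks are misleading when VIPR1 is free to activate Gq/11, which produces a short burst of additional recruitment. Your saline already contained a Gq/11 inhibitor, YM-254890, at a suitable concentration both before and during recording. The responses you collected therefore represent the Gs component and need no further pathway correction.

First, scale each well to its mean luminescence before addition. For each construct, subtract its own averaged vehicle trace from its averaged VIP trace.

Then overlay the complete curves. A truncation could alter timing as well as height, so choose a window wide enough to contain both peaks and apply it to both receptors. Extract peak height and time to peak, and add the total area if the curves decay differently.

Finally, compare the constructs across independent transfections, pairing those run on the same day. With surface expression similar, a reproducible difference supports a change in Gs coupling. Give the full buffer composition in your methods.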